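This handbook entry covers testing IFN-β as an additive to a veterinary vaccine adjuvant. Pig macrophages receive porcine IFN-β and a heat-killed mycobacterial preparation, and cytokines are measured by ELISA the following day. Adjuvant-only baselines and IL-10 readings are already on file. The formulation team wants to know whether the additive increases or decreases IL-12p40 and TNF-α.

1. Write separate predictions for advance dosing and co-delivery. In mouse macrophages, IFN-β lowers both cytokines when it accompanies M. tuberculosis but raises them with an 8–12 h head start. That evidence is limited and may not transfer to pigs.
2. Give IFN-β 12, 8, 4, 2 or 0 h before adjuvant, then stimulate and harvest all wells together. Wash consistently, or continued exposure will confound the comparison.
3. Measure p40, TNF-α, IL-1β and IL-10. The filed IL-10 readings cannot settle the question, because IL-10 can rise whichever way p40 moves.
4. Divide each result by its matched adjuvant-only value, and repeat with independent cell preparations. A reversal requires suppression at 0 h alongside enhancement at longer leads.
5. Test receptor loss separately if endogenous interferon matters, because it need not mirror addition.
6. Report the 0 h result for a combined formulation, since its components arrive together. Do not infer bioactive IL-12p70 or protection of animals from higher p40.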